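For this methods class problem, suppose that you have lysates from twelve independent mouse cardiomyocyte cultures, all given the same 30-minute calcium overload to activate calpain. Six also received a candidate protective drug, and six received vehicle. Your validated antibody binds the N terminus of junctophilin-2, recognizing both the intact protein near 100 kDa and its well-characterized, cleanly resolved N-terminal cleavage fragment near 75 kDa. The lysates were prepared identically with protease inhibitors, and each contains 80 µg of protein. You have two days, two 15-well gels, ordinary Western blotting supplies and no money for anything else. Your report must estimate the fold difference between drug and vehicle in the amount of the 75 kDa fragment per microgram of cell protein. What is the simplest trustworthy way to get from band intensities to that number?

My first thought is to divide each 75 kDa band by a loading control and compare group means. That requires the denominator to track cell protein and the band signal to be proportional to the amount of fragment.

Band identity isn't a worry, since the antibody is validated and the fragment resolves cleanly. Identical preparation with inhibitors also makes cleavage after lysis an unlikely source of bias.

Could I divide by intact junctophilin-2, or by both bands together? That would describe the extent of cleavage, which isn't the quantity requested. A housekeeping band is questionable too, because calpain cuts many proteins and a protective drug might preserve the reference. Total protein suits the question and is barely altered by limited cleavage, so I can use Ponceau staining.

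Proportionality is the part I can't establish from these facts. A darker band usually means more protein, but twice the signal needn't mean twice as much. Strong vehicle bands could saturate, or faint drug bands could sink into background. A dilution series on the same membrane would let me convert signal into relative amount, and I have wells to spare.

Each gel can hold three drug samples, three vehicle samples, a ladder and six standards, using 3 + 3 + 1 + 6 = 13 wells. Standards of 32, 16, 8, 4, 2 and 1 µg need 32 + 16 + 8 + 4 + 2 + 1 = 63 µg per gel. Pooling 25 µg from each vehicle lysate gives 6 × 25 = 150 µg, enough for both.

I would run that layout with 10 µg per sample, read each background-subtracted fragment band off its own membrane's curve, and divide by the lane's protein load as checked by Ponceau. I would then report the drug mean over the vehicle mean, with a confidence interval based on six cultures per group. I'm fairly confident in that estimate, provided the bands fall within the rising part of the curve.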